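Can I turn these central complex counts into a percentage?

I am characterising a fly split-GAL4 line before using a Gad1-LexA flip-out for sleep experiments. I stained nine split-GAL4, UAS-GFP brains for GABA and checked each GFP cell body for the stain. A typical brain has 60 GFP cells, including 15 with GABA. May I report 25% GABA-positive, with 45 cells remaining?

Top answer: Counts like yours come from identifying a cell by its parent reporter and then reading a second label in that same cell. Ratios and remainders become unsafe when the numerator comes from a separate flip-out genotype, which may label neurons outside the counted parent. Your 15 were found among the 60 in one brain, so their membership is certain. Go ahead with 15/60 = 25% GABA-positive and 60 − 15 = 45 GABA-negative. Calculate both for each brain, and report their means and spreads across the nine animals.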